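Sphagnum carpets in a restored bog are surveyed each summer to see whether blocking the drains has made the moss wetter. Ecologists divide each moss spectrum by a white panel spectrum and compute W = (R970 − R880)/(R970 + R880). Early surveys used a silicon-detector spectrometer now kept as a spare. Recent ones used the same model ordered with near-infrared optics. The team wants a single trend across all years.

Start with the recorded signal, gER + b, where g is instrument sensitivity, E is illumination, R is reflectance, and b is stray light plus leftover dark signal. Dividing by an ideal panel gives

measured R = (gER + b_moss)/(gE + b_panel).

Sensitivity cancels when the b terms are negligible. Silicon responds weakly at 970 nm, so they may matter there, by an amount that depends on the optics. This mechanism is plausible but unconfirmed.

With q = R970/R880, W = (q − 1)/(q + 1). For q near one, a fractional error e in q shifts W by about e/2. Each instrument thus reports true W plus its own bias, and switching instruments can mimic rewetting.

True W drops out when both view the same moss simultaneously:

d = W_old − W_new = bias_old − bias_new + noise.

So collect such pairs from saturated hollows to dry hummocks, matching geometry, panel and smoothing. If d is unrelated to the pair mean, use W_new + mean(d). Otherwise, fit a Deming line, since both readings contain error. Validate on other patches, and carry the calibration uncertainty into the trend.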